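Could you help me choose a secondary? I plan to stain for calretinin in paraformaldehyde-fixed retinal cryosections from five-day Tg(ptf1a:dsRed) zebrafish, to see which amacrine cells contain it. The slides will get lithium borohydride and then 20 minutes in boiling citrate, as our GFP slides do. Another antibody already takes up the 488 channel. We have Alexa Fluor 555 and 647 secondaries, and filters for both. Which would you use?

Use the 647. DsRed in these sections can come through both borohydride and the boil that puts out your GFP. Ordinary imaging cannot tell it from Alexa Fluor 555, so amacrine cells with no calretinin at all could look positive.

1. Assign calretinin to far-red and leave the red channel without an antibody. Any DsRed that remains will give you a cell marker.
2. Prepare a no-primary slide from the transgenic fish. One from non-transgenic fish cannot show leftover reporter.
3. If you hope to use red later, test it now, because the outcome varies from lab to lab. Image unstained sections before and after your full treatment, at the exposure you would use for the 555 dye, next to a treated non-transgenic sibling.
4. Redo that test after any change of line, age, fixation or heating.

The 555 secondary becomes an option only if the treated transgenic retina is as dark as the sibling's. Until you have seen that, leave it in the fridge and stain with the 647.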